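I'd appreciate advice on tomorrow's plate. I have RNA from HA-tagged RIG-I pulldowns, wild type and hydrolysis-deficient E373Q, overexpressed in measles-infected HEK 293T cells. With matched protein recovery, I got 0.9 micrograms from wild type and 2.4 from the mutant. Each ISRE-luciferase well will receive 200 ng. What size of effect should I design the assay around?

Design for a large gap, with E373Q RNA near background. Your yields suggest only a 2.7-fold drop if viral capture stays constant, but this mutant cannot release abundant host RNA, which apparently takes the viral ligand's place.

Include infected-cell control pulldowns and dilute wild-type RNA until its signal disappears. Read the mutant's relative activity per mass from that curve and multiply by 2.7. A result well below one indicates lost stimulatory RNA. At background, report an upper bound. The mechanism is inferred, so check viral RNA in inputs and pulldowns.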